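When you map which lymph node drains a segment of mouse intestine, the usual blue dyes blur the answer. Injected into the subserosa at 2%, Evans blue and Chicago blue drain, but they spread along the intestine, lymphatics and nodes too widely to assign a segment cleanly. Assuming that any black ink will do instead is unsafe. Chinese calligraphy ink stays local and reaches the draining node within seconds, whereas India ink and graphite stay local without visibly draining, a contrast that rests on a qualitative comparison of one product each.

Use calligraphy ink. Anesthetize the mouse with isoflurane for non-recovery surgery, with subcutaneous buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg). Shave, sterilize and open the midline by up to 3 cm. Lay the intestine and nodes on a moist cloth, moistening them every 2–5 minutes. Under a surgical microscope at 6×, hold the segment gently, insert a 29G needle horizontally with the bevel up, and inject 10 µl subserosally. A small pocket confirms that you have not entered the lumen. Follow the lymphatics and photograph at 1 minute.

Expect one or two marked nodes per segment. These are the same nodes that respond to antigen injected there, so analyze them individually, because pooling dilutes the signal.

Soluble dyes diffuse more readily than particles, and large particles tend to stay at the injection site. Why the inks differ is unknown. Particle size, aggregation, binder or concentration could be responsible, and the difference may lie between individual products rather than types of ink. Using the product known to drain works whichever explanation is right.

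That product is AMI black Chinese calligraphy ink, which drains from duodenum to descending colon in C57BL/6 mice; the India ink that fails is Pelikan. Try the calligraphy ink as supplied first. Treat other brands, lots, tissues and species as untested. Toxicity and persistence are unknown, so do not assume that the ink suits recovery surgery.

If your ink differs or the mapping fails, inject 10 µl into the ileal subserosa and look for a compact deposit that, within a minute, darkens only the node at the caecal end of the string of four similar-sized mesenteric nodes. Repeat the injection if no pocket forms, and try another dilution or product if a good pocket spreads or fails to drain.

By default, map mouse intestinal drainage with 10 µl of the calligraphy ink named above, and read the nodes at 1 minute.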